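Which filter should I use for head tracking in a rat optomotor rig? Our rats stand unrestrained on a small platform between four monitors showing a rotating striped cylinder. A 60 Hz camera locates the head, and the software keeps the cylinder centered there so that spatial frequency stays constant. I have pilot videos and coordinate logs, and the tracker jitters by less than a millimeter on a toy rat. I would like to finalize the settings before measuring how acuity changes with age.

Best answer: Most people smooth just enough to remove jitter, but that overlooks what the rat sees. Each quick recentering enlarges the stripes on one side, like an approaching object. The rat may flinch, which moves the cylinder, which provokes another flinch. This loop disrupts stripe following and could make acuity look worse.

Make the cylinder follow slowly on purpose. Set its center to the mean of the last 40 head positions, about 0.7 seconds on your camera, filling the buffer initially with the first valid position. Keep stripe rotation and the head angles you score out of this filter. Skip One Euro filters and dead zones, since both pass sudden large movements.

Most importantly, tune with live rats, because neither your toy nor your videos can flinch. Log head and center positions, look for jerks that follow shifts and trigger new ones, and gradually lengthen the window until those bouts stop. Use that window at every age.

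The evidence is qualitative and comes from mice, so let your rats' behavior decide the final number.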